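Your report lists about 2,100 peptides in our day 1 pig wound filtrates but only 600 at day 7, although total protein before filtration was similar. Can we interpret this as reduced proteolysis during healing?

Not from the counts alone. Reduced proteolysis is plausible as inflammation subsides, but the number of identifications also depends on recovery and what competes for instrument time. Total protein mostly reflects albumin and other large proteins that the filter removes, so it does not show that peptide loading was similar.

First check whether the drop occurs in every animal, and compare total peptide signal and any standards between days. Weak standards at day 7 suggest losses or ion suppression, particularly if those samples filtered slowly or were run as a separate batch. Strong signal with few identifications suggests dominant peptides, dressing polymers or modified collagen fragments that the search missed. Also see how much of the day 1 excess comes from haemoglobin and fibrinogen, which could simply reflect bleeding and clotting.

Check the extraction buffer too. Filtering wound fluid in urea alone can recover peptides poorly, probably because they stay bound to proteins or the membrane, though the loss may not differ between days. If that was the method, re-extract both days with and without 0.05% RapiGest or 0.1% TFA (final concentrations) before filtration, and see whether the gap narrows.

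The most direct test of proteolysis is to assay unfiltered, inhibitor-free fluid with fluorogenic neutrophil elastase and MMP substrates, adding gelatin zymography if volume allows. Lower activity, together with relatively fewer elastase-type cleavages after valine, alanine and isoleucine, would support your interpretation. Activity matters because very strong proteolysis can also lower counts by making fragments too short to identify.

If no fluid remains, the cleavage analysis can be done on the existing data. For now, you could write that "fewer peptides were identified at day 7, consistent with altered protein breakdown, wound fluid composition or peptide recovery."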